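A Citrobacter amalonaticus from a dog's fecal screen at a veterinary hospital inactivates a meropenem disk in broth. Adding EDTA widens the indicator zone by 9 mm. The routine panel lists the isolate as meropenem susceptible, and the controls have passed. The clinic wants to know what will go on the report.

Most people repeat both tubes, which can reproduce the same error. Limited evidence suggests that dense suspensions let weak chromosomal serine enzymes destroy meropenem, while EDTA may simply suppress the cells. Report the class as unconfirmed, verify carbapenem MICs, and add ceftazidime-avibactam testing and carbapenemase PCR. Retest inactivation using imipenem and imipenem-relebactam, with serine and metallo-β-lactamase controls. Recovery with relebactam supports a serine enzyme. Real metallo-β-lactamase producers can also appear susceptible and PCR negative, so keep barrier nursing until inhibitor tests or sequencing resolve the question.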